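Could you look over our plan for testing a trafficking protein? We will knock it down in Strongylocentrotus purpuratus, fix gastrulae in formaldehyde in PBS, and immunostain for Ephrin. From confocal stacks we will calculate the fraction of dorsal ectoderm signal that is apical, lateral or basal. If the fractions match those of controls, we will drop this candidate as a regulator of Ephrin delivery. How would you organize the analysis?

Your basal fraction will come from embryos fixed in ordinary buffered formaldehyde, and I would change that first. After fixation in PEM, which stabilizes the cytoskeleton, most visible dorsal Ephrin is on cytonemes, fine threads extending from the basal surface. Routine formaldehyde and methanol don't show them, although that evidence is limited and qualitative. The dorsal tissue still stains, so you could get believable, matching fractions while overlooking a change on the threads.

Fix controls and knockdowns for 20 minutes in modified PEM fixative, following an established sea urchin recipe. Wash in PBS, block, and stain with your antibody plus phalloidin. Image the ectoderm in profile, finding the basal surface by DIC and allowing for threads up to 15 µm long. The effect is known with one antibody, so confirm that yours labels dorsal threads in controls. Ventral threads lack Ephrin and provide your negative.

Measure threads as a fourth compartment, and decide whether to drop the candidate only after comparing all four in the PEM samples.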